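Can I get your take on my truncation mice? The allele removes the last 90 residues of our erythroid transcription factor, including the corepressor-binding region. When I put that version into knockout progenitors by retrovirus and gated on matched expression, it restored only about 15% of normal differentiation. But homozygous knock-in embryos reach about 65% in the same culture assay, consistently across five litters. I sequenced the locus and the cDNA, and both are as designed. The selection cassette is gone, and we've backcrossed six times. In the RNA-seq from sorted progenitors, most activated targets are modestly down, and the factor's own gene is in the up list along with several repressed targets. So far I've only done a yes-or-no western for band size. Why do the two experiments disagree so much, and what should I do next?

My best bet is that the knock-in cells make more of the truncated protein, which partly makes up for its weakness. The factor's own gene is up alongside repressed targets, suggesting that it normally represses itself through the region you removed. The endogenous locus can respond to that lost feedback, whereas the retrovirus cannot, and your gating equalised expression anyway. Both results could be right, with 15% reflecting activity at matched dose and 65% reflecting activity after compensation.

Two other causes are worth considering:

- The truncation may also stabilise the protein. If you gated on a linked reporter, that would not have guaranteed matched protein levels.
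- Knock-in cells have had all of development to adapt, perhaps through a paralogue, while knockout progenitors may have lost competence that only the full-length protein can restore.

I would work in this order:

- Cross knock-in heterozygotes to null heterozygotes now, since breeding is the slow step. A quarter of embryos will be truncation/null, with wild-type and wild-type/null littermates as controls.
- Run a quantitative western on stage-matched, sorted progenitors from wild-type, heterozygous and homozygous littermates, alongside your transduced cells. Use an N-terminal antibody, a dilution series and total-protein normalisation. Heterozygotes are especially useful because both forms share a lane, and an excess of the short form points to a difference in RNA or protein stability or translation.
- Check intronic reads in your existing RNA-seq, since an increase supports higher transcription. Look at paralogues and stage markers too, because a shift towards immature cells could mimic upregulation.
- Repeat the rescue with low, medium and high expression bins for both constructs. If the mutant approaches 65% at the knock-in protein level, dose explains the gap.
- Assay truncation/null cells beside homozygotes, or partially knock the mutant down. Differentiation should fall towards 15% as protein approaches the wild-type level, while wild-type/null stays near normal. Measure that level, since the remaining allele may still overexpress and understate the defect. For your main comparison and further RNA-seq, use whichever mutant genotype is nearest wild-type protein levels, probably truncation/null if homozygotes are up twofold or more.

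If protein is not raised, test adaptation by acutely deleting a floxed allele opposite the truncation, if you have one, or by editing wild-type progenitors. Meanwhile, avoid quoting 65% as the protein's residual activity.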